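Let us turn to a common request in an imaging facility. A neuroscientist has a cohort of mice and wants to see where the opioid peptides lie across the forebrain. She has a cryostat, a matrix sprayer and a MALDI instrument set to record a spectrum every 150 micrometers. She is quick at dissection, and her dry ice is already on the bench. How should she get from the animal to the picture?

She should heat the fresh brain at 95 °C before it ever touches that dry ice. Within a minute of decapitation, consistently, the whole organ must be heating in a conductive stabilizer's evacuated holder, on the fresh-tissue setting that protects structure. She completes the cycle, and then freezes it.

Why isn't speed enough? Cold merely puts peptidases on hold, whereas heat disables them for good. Skip the heating and you sacrifice half or more of the signal for many peptides. Heating leaves minor voids and flattening, which her resolution tolerates.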